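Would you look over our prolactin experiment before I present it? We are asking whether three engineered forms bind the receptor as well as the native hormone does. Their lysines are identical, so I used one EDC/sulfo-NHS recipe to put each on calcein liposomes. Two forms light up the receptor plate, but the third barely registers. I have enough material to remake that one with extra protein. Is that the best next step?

Change the attachment first, since extra protein may not help. Even with identical lysines, random coupling can make an active variant disappear, probably through poorer yield or orientation. Put one terminal Avi-tag on all four hormones, clear of their receptor-binding surfaces. Label with BirA, remove excess biotin, and distribute them onto portions of a shared neutravidin-liposome batch. Titrate, then compare at one molar loading at or below maximum signal. Evidence across protein families is lacking, so cross-check by SPR with uncoupled hormone. Present the weak result as unresolved for now.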